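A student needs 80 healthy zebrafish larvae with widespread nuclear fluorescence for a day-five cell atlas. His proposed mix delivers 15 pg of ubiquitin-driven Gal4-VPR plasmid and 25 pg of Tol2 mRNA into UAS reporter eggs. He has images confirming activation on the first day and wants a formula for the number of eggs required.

Switch to QF-VPR and a QUAS reporter before counting eggs. Each usable larva must stay healthy, with probability s, and then be fluorescent, with probability p. Thus N eggs yield N × s × p larvae, and N = 80 / (s × p). Tol2 sustains expression, and at this dose Gal4-VPR pushes s towards zero, so N becomes impractically large. Survivors probably express little, lowering p too. Replacing Gal4's DNA-binding domain with QF's preserves activation while letting most embryos live. Thresholds may differ between laboratories, so measure s and p on day five in a pilot, then add a margin.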